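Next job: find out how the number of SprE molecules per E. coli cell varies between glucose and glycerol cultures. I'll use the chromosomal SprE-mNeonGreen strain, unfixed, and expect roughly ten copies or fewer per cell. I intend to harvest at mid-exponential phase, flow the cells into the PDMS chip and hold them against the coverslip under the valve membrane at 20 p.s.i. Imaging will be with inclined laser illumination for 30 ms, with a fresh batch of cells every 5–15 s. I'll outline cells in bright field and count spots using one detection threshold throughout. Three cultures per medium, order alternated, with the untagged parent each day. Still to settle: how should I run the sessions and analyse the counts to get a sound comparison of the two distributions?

Spot counting relies on molecules being fluorescent, sparse and nearly stationary during the exposure. It works most readily for membrane-bound or DNA-bound proteins, whereas a free cytoplasmic protein would normally blur in 30 ms. Compression supplies the missing property, because flattening expels water, greatly slows diffusion and brings the cell into one focal plane. Ten or fewer copies are also mostly resolvable, with some merging at the upper end.

Could the squeezing extinguish the tag? Twenty p.s.i. is only about 1.4 bar, while unfolding a fluorescent protein barrel by pressure takes thousands of bar. Crowding generally favours compact, folded states, so appreciable loss by this route is implausible.

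The media could also change the visible fraction through growth rate. With a maturation half-time of roughly 10 minutes and illustrative doubling times of 50 and 80 minutes, about 83% and 89% of stable fusions would fluoresce. That difference of around 7% matters only if the measured effect is similarly small.

A remaining concern is that smaller glycerol-grown cells may flatten differently or merge more spots. This should be modest at these counts, and comparing spot widths and intensities between media will show whether one threshold serves both.

The plan should therefore give a sound comparison. Grow cultures for several generations in each medium, harvest at matched low density, and load them promptly while warm and aerated. Keep laser power and the delay between valve closure and exposure constant, focus in bright field, and count only the first exposure of fully flattened cells. Fix the threshold using single-step bleaching spots and the untagged parent grown in each medium. Report each culture's count distribution, mean, variance and zero fraction alongside the parent's, subtracting false spots from the means. Also compare counts at matched cell size, to separate a change in concentration from a change in size, and treat the highest counts as slight underestimates.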